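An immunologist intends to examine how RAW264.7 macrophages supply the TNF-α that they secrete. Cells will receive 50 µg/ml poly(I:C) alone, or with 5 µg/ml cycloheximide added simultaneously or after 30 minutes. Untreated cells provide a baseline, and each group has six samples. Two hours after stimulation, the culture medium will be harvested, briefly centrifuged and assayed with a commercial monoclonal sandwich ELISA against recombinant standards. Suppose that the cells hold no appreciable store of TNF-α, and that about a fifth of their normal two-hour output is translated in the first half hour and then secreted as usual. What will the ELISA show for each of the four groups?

With no stored TNF-α, what reaches the medium depends on how long your cells can translate it. Cycloheximide acts within minutes and leaves protein that is already made free to travel to the surface and be shed.

You might wonder whether drug carried into the ELISA could lower the readings by itself. At 5 µg/ml it is only about 18 µM before any dilution, and it is a small ribosome inhibitor with no evident way to disrupt antibody binding or the detection enzyme. It would have to suppress most of the signal to mimic the expected result, which is implausible. Both drug groups also contain the same concentration, so carryover could not explain a difference between them.

Cycloheximide can also stabilise and increase TNF-α mRNA, so a little residual translation could yield more protein than you expect. This dose blocks the great majority of synthesis, however, and you never wash it out. Any leak should lift the two drug groups modestly without changing their order.

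You should see a low baseline in untreated medium and by far the highest concentration with poly(I:C) alone. Simultaneous cycloheximide should give a reading near baseline, possibly below it because basal synthesis is blocked too. Addition at 30 minutes should give roughly a fifth of the poly(I:C)-only output, perhaps slightly more, representing protein translated before the block and secreted afterwards. That pattern would show that the secreted TNF-α is newly made, with most of it translated after the first half hour.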